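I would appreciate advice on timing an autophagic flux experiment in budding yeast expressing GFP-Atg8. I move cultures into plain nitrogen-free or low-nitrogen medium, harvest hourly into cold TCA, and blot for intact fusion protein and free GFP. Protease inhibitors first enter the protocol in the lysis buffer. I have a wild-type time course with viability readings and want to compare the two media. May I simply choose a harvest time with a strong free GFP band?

The usual choice is a time when healthy wild-type cells give a strong signal, and its weakness appears when that signal comes from treating living cells with a lysosomal inhibitor. The drug can generate reporter puncta without autophagy. Exposure must then end before a null strain carrying the reporter starts responding.

Your inhibitors arrive after TCA has killed the cells, so there is no drug exposure to calibrate. Free GFP builds up because it resists the vacuolar proteases that digest the rest of the fusion. You can choose from your wild-type series as planned.

Take one harvest time at which both cultures are viable and free GFP is easily measured but has not reached a plateau. Load comparable amounts of protein and keep both bands within the detector's linear range. For each lane, divide free GFP by the sum of free GFP and intact GFP-Atg8. Include a sample from before the medium change, repeat with three independent cultures, and compare those fractions as relative measures of delivery to the vacuole.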